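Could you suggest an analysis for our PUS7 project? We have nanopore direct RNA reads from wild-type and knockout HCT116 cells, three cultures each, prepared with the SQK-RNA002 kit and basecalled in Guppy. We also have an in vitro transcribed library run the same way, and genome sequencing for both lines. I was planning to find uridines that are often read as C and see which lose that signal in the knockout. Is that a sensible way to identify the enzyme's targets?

Yes, go ahead. Relying on U-to-C errors becomes a problem with RNA004, whose basecalling often reads real pseudouridines as U. There you would score Dorado's modification calls against unmodified background. Your libraries are RNA002, where the miscall is the established signal, so that procedure does not apply.

1. Align all samples identically and use the genome data to remove variants, since a true C would mimic modification.
2. At each well-covered reference uridine, calculate the mismatch fraction as C/(C + U).
3. Compare it with the same position in the in vitro library. Keep sites clearly above that background, because some sequences miscall without any modification.
4. Look for a consistent fall across the knockout cultures, making sure those samples have enough reads to show it.
5. Confirm leading targets by chemical mapping in HCT116 cells.

Do not equate the mismatch percentage with occupancy, as its strength varies with the surrounding sequence. Reports on how well these signatures perform are mixed, so check your main contexts using modified and unmodified oligonucleotides sequenced with your own kit.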